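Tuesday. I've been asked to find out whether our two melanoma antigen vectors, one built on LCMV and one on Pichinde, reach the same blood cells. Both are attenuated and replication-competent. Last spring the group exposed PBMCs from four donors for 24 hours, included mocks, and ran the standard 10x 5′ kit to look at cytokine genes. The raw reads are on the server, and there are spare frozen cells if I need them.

My first thought was to thaw cells and design viral primers, since neither vector polyadenylates its RNA. That would waste usable data, because the kit's oligo-dT picks up these RNAs anyway. After a day, something like a third of monocytes should show them.

I'll annotate each vector's NP, GP, L, Z and antigen coding sequences in the human reference and rerun last spring's reads. Then I'll calculate the share of cells with any vector count, by donor and type. Before comparing vectors, I'll check mocks, exposed lymphocytes and empty droplets for background.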